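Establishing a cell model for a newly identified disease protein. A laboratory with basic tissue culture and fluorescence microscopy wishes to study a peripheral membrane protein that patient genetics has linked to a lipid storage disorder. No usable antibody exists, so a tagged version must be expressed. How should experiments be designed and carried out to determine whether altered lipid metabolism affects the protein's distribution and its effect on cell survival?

I would build stable, doxycycline-inducible lines and compare wild-type protein with a patient variant at low, matched expression, since overexpression can itself cause mislocalization and death. U2OS cells are flat and easy to image.

1. Test mEGFP at each terminus by transient transfection, avoiding ends with predicted targeting or lipidation signals. Confirm the pattern with a small HA tag, and include GFP-only and uninduced controls. Add GFP anchored to the same membrane at similar abundance (GFP-CAAX for plasma membrane), since lipid changes might disturb membrane-targeted proteins generally, which soluble GFP would miss.
2. Titrate doxycycline from about 1 to 100 ng/mL for 24 hours and choose the lowest usable dose.
3. Image live with organelle markers, or fix in 4% paraformaldehyde. Avoid methanol, which extracts lipids.
4. Perturb the pathway implicated in patients. Overnight starting points are 200 µM BSA-bound oleate for lipid droplets or 2 µg/mL U18666A for lysosomal cholesterol. Verify with a red neutral lipid stain or filipin, respectively. Include vehicle controls and keep one serum lot, since lipid content varies.
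5. Measure organelle-to-cytosol fluorescence blind in about 50 cells per condition, across three independent experiments.
6. Count total and dead cells with Hoechst and propidium iodide at 24, 48 and 72 hours, without washing. Test whether induction changes the treatment's effect. For distribution and survival separately, only a response beyond anchored GFP's suggests specificity.

Confirm hits by knocking down a relevant lipid enzyme or transporter. If the disease reflects loss of function, knock out the endogenous gene and compare rescue instead, which also tests whether the tagged protein works.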